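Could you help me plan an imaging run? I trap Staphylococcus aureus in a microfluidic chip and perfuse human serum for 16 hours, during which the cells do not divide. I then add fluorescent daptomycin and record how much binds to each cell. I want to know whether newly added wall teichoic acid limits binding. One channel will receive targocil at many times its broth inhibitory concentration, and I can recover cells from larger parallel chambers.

Verify the block first, because targocil can leave teichoic acid elevated in serum despite its broth potency. Add separate channels with the first-step inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), plus serum-only and broth-grown controls. From matching chambers, confirm viability and extract equal cell numbers. Measure polymer on alcian blue-stained native gels and D-alanine enzymatically. For each, calculate (inhibitor − broth)/(serum − broth). These doses may not transfer to a chip, so adjust them until both drugs give values near zero. Only then interpret binding, imaging every group in serum.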